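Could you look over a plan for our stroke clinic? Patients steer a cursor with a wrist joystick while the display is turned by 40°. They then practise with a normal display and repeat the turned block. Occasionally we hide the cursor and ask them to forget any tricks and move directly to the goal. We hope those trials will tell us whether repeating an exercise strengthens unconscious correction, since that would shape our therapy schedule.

Replace those occasional trials. Patients may recall their trick early in the repeat block, and any failure to drop it will look like stronger unconscious correction, even if that correction has weakened.

Have them state their aim before every movement in both blocks, and calculate implicit adaptation as movement angle minus stated aim. Finish each block with about ten cursor-free cycles directed at the goal.

Wash out fully, but remember that normal feedback itself dampens later adaptation. Before blaming repetition for a decline, compare with patients meeting the rotation for the first time after equal normal-display practice.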